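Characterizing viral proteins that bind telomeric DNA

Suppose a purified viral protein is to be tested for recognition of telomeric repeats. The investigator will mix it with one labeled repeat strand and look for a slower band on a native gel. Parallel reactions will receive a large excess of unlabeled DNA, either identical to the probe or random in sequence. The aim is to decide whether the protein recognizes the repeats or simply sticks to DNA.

If both competitors remove the band, sequence preference remains an open question. In vitro, a fusion of human herpesvirus 6B U94 to maltose-binding protein loses its shift to 100-fold random DNA. By surface plasmon resonance, however, it shows no detectable binding to a scrambled strand and favors the C-rich repeat strand roughly 100-fold over the G-rich one. The assays use different conditions, and why they disagree is unknown. For other proteins, this is a reason to check.

Prepare each repeat strand, the duplex, and scrambled controls matched for length and composition. Titrate protein against each, including the fusion tag alone as a control. Surface plasmon resonance is workable, though it has not been shown to outperform a carefully titrated gel. Fit plateau responses to R = Rmax × P/(Kd + P), where P is protein concentration, Rmax is the saturating response and Kd is the dissociation constant. Report ratios of apparent Kd values, with a lower bound on Kd wherever binding is undetectable.

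Until that comparison is complete, describe the protein simply as DNA-binding.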